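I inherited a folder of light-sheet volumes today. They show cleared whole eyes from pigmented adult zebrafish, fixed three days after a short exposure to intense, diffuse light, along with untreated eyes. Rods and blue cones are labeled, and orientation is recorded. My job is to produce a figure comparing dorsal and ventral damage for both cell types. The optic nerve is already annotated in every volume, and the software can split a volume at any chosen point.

Splitting at the existing annotation would be quick, but would I get halves? No, because this nerve exits ventrally. A central strip of rod loss could fall on its dorsal side while mostly occupying the ventral half. Imaging the whole eye does not save me, and neither does dividing by compartment size, since the strip would still carry the wrong label.

So I need dorsoventral reslices at matched anterior, central and posterior levels. In each, I will follow the retinal curve between its margins and put zero halfway along it. That works even in planes that miss the nerve.

Rod loss fades gradually, so I will call tissue lesioned where signal is down at least 50% from the corresponding place in untreated eyes. Blue cones get their own borders, as their lesion may lean the other way. Then I will express the damaged length on each side of zero as a percentage of the half arc, paired within fish.

I cannot assume which way our lamp's lesion leans. I should retrace some arcs and check that moving zero by that error preserves the direction.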